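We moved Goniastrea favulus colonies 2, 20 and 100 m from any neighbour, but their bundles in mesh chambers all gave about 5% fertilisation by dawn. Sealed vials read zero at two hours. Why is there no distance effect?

Most likely you're measuring self-fertilisation, which needs no neighbour. G. favulus can self, and selfing can be delayed by hours, so zero at two hours doesn't control for a dawn count.

1. Test selfing by holding each colony's gametes in sealed vials of sperm-free seawater beside its chambers, scoring both at two hours and dawn. Similar or higher dawn values in vials support it, but zeros can't exclude it. To establish the sperm source, rear chamber embryos for about 36 hours and genotype them and their mothers. Selfed larvae carry only maternal alleles.
2. Outside sperm may never have arrived. Confirm that neighbours spawn simultaneously, and release donor sperm beside one chamber to test the mesh.
3. Damaged eggs could cap fertilisation or fragment like embryos. Hand-cross some at about a million sperm per mL, expecting most to cleave.

Without genotypes, report 5% as an upper bound on outcrossing that could all be selfing. Include a touching pair next time, since these eggs sink and 2 m may already be too far.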